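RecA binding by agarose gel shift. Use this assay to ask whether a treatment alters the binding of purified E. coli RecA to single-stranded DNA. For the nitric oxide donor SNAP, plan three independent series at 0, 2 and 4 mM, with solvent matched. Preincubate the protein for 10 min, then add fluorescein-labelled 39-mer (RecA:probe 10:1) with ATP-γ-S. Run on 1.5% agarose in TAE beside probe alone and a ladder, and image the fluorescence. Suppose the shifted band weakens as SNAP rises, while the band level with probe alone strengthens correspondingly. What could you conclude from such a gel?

The fluorescence follows the DNA. Free 39-mer runs quickly, while probe coated with RecA is retarded, and ATP-γ-S holds the protein in its high-affinity state so that the complex survives electrophoresis. Each RecA monomer covers about three nucleotides, giving room for roughly 13 per probe. At 10:1 there is no large excess of protein to mask a loss of activity, so the assay should respond when binding is impaired.

A fading shifted band could, on its own, mean that SNAP had quenched the fluorescein or that the probe had been degraded or trapped in the wells. Each of those would remove signal without returning it to the position of intact free probe. Here the free band gains what the shifted band loses, so the label is still fluorescent and the DNA has moved from the bound pool to the unbound pool. Solvent is matched across the series, which excludes the vehicle as the cause of the trend.

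To express the result, measure both bands in each lane, subtract background and calculate the bound fraction as shifted signal divided by shifted plus free signal. This ratio also removes small loading differences. Plot it against SNAP concentration for each of the three series to show the size and consistency of the decrease. The gel measures how much stable complex is present, so it does not identify a chemical modification or separate slower assembly from faster dissociation.

You could conclude that SNAP treatment reduces the binding of purified RecA to single-stranded DNA in a concentration-dependent manner over the range tested, and that this action needs no other cellular components.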